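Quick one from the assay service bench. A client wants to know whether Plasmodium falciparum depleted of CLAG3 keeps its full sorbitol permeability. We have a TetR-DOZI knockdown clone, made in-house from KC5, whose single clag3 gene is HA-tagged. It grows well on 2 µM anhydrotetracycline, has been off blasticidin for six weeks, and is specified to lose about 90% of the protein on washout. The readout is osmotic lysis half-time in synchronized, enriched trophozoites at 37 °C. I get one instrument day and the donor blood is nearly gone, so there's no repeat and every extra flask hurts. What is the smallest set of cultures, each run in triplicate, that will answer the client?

The tempting design is the clone with and without anhydrotetracycline, and its weak point is the word "full". That pair treats the induced clone as normal. Yet the clone carries an HA tag, an aptamer array in the transcript and a repressor that may not be completely relieved, any of which could lower CLAG3 abundance or function before washout. Good growth is little reassurance, since rich medium tolerates reduced channel activity. The specified 90% loss is also relative to the clone's own starting level. Both cultures could therefore lyse equally fast while both are slower than unmodified parasites.

Blasticidin deserves a look because it enters through this channel and can select for clag silencing and low permeability. Six weeks without it makes persistence less likely, and a comparison with KC5 would expose any remaining deficit. Anhydrotetracycline at a routine maintenance dose is unlikely to block sorbitol entry appreciably, so it does not justify a treated parental flask. Switching to a second clag3 copy is impossible in this background.

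Could the induced clone be dropped instead? KC5 against the washed-out clone would suffice if they matched, but a difference could then reflect either depletion or the engineering. With no repeat available, that is a poor saving. Uninfected cells add little, as they barely lyse in sorbitol over this interval.

Timing matters because CLAG3 is made in schizonts and carried into the next red cell. Washing out in the assay cycle would leave the relevant protein already delivered. Synchronization and enrichment otherwise handle stage and parasitaemia adequately.

Run three cultures in triplicate: parental KC5, the clone on anhydrotetracycline, and the clone washed out from the ring stage of the preceding cycle. Judge full permeability against KC5, and the effect of washout against the induced clone. Confirm depletion by HA blot on leftover cells. A lowered baseline in the clone is only a risk, but I am confident it warrants the third flask.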